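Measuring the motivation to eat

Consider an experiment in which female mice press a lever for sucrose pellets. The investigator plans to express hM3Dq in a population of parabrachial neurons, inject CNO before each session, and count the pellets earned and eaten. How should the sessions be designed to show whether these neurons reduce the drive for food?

Pellet counts cannot distinguish reduced appetite from general suppression. Activating medial solitary tract nucleus BDNF neurons in male mice with around 1 mg/kg CNO lowers energy expenditure and body temperature, so other circuits warrant a check. Before behavioural testing, record both measures for several hours after intraperitoneal saline and 0.03, 0.1, 0.3 and 1 mg/kg. Dose receptor-negative littermates identically to expose drug effects. Rest the appetite claim on a dose that changes feeding while sparing both measures. Where no such dose exists, report the behaviour and the suppression together.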